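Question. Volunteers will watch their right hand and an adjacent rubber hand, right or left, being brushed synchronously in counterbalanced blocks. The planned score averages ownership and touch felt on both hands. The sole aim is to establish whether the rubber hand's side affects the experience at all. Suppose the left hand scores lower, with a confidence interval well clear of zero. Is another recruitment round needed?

Model answer. The score blends components that may respond unequally, and an unresponsive component draws any difference toward zero. Likewise, dye probably trapped inside the organelles of inner-ear cells stays bright and masks a calcium fall in the surrounding cytoplasm.

That may well happen here, since a wrong-sided hand can reduce ownership while doubled touch stays high. It misleads when a real difference is missed or its size is interpreted. However, this difference has been detected, and only its existence is at issue. An average cannot change unless at least one ingredient does.

No further recruitment is needed. Although pooling can hide a laterality effect on ownership, it cannot manufacture this result. Report the planned paired comparison with its interval, and conclude that side affects the rated experience.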